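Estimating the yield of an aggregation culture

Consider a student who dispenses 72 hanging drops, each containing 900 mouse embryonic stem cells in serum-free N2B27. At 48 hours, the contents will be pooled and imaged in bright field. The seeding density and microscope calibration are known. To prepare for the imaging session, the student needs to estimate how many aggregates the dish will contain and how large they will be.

Expect well over 72, plausibly several times as many, because such drops typically produce multiple unequal aggregates. Single aggregates form in drops containing serum and LIF, or in round-bottomed wells containing N2B27, but neither condition predicts this culture. As the evidence is sparse and qualitative, photograph about ten undisturbed drops before collection to establish the size range and mean count, k. Yield is then 72 × k × the fraction recovered, with at most 900/k starting cells per aggregate on average. Choose imaging settings that capture the smallest aggregates.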